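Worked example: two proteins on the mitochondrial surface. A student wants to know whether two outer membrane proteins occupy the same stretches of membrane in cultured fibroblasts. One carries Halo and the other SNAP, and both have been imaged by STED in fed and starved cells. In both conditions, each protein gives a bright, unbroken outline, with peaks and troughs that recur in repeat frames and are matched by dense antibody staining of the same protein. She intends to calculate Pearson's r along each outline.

The student should proceed with her two STED channels. Such an analysis fails when one protein is scarce, because incomplete labelling and low photon counts reduce it to scattered dots whose profile is largely chance. Observed r is approximately true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance. A scarce partner is therefore better recorded as a confocal GFP fusion, with Halo and STED given to the membrane marker.

Here both outlines are bright and unbroken in both conditions. Repeat frames show that photon noise is minor, and the antibody agreement argues against patchy tag labelling. Moving to confocal imaging would sacrifice resolution for little gain.

The procedure is the usual one. Check channel registration, trace each mitochondrion, and sample both intensities along the same contour. Calculate r for each organelle, and compare it with values obtained by circularly shifting one profile. Report the distributions with protein intensities, comparing mitochondria of similar size and treating contacts separately, since unresolved adjacent membranes can inflate r.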